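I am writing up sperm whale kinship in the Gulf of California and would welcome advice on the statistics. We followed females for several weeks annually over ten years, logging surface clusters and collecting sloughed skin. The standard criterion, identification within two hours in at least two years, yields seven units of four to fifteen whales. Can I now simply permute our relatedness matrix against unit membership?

That test is suitable, but your membership list needs a history first. Under your criterion, occasional meetings become permanent ties, and two units can qualify as one years before they actually live together. Pooling them can understate relatedness within units, and searching for a lone bridging link will miss them.

Take each well-covered year separately. Within every provisional unit, compute 2x/(a+b), with x the days two whales shared a coordinated cluster, within about 40 metres, and a and b their respective days identified. Partition the network by eigenvector-based modularity. Take values over roughly 0.3 as suggesting subdivision, and regard whales with absolute eigenvector values under 0.1 as uncertainly placed.

Next, make the table that decides the matter: days together and days apart for those subsets, by year. Where separate subsets progressively become almost inseparable, enter them as two units and report when they merged. Where contact waxes and wanes, enter one unit with named modules.

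Finally, run your permutations with the subsets combined and separated. Evidence for this distinction is thin, so show whether your conclusion depends on it.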